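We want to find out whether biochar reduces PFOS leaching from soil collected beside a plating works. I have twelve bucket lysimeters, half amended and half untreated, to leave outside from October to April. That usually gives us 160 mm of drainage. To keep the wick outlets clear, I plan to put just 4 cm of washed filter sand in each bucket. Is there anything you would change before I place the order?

Leave the sand off the order. Once it drains, its air-water interfaces capture PFOS, and both treatments could yield nearly clean leachate whether or not the biochar works.

The drainage required for breakthrough equals bed thickness times (θ + KA), where θ is water content, K is the interfacial partition coefficient and A is interfacial area per volume. For dilute PFOS in drained coarse sand, start with 0.07, 0.15 cm and 43 cm⁻¹ respectively. That gives about 65 mm per centimetre, or 260 mm for your thin bed, against a season of 160 mm. You want a delay below roughly 16 mm. These values are poorly established, but even K = 0.03 cm misses that target.

Support the soil on fine stainless mesh over a perforated plate, and pack it field-moist. This design follows from the mechanism but remains unvalidated, so drip PFOS and bromide through a spare base and wick at realistic unsaturated rates and compare their arrival. In April, extract everything beneath the soil, including retained water, and add that PFOS to each bucket's leached total.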